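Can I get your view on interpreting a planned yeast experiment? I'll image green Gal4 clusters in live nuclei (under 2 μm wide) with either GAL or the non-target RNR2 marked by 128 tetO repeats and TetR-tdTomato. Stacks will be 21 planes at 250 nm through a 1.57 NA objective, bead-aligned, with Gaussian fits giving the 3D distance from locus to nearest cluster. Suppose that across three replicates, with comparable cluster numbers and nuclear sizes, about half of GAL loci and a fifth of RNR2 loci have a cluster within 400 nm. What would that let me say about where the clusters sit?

My first thought is that nearest-neighbour distances work most comfortably in large nuclei with sparse spots, where a close neighbour rarely occurs by accident. A yeast nucleus is much tighter. A sphere of radius 400 nm occupies about 0.27 cubic micrometres, against roughly 3 for a nucleus 1.8 μm wide. Each randomly placed cluster therefore has roughly a 9% chance of qualifying, and two or three would give about a fifth. Chance proximity is substantial, but RNR2 measures it for me. To reach a half by chance I would need about three times as many clusters, and your cluster numbers and nuclear sizes are comparable. Different nuclear positions could shift the baseline somewhat, but GAL's tendency to lie at the periphery when active should, if anything, reduce its chance encounters.

I also wonder whether the label is point-like and still enough. The array spans several kilobases beside the gene, axial localisation is poorer than lateral, and chromatin moves during a stack. With bead alignment, I would roughly expect combined errors of 100 to 200 nm. That matters for claiming molecular contact, but a 400 nm cutoff accommodates it. Both loci carry the same label, so these errors should mostly blur a difference, and are unlikely to create one of 30 percentage points.

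I would therefore say that Gal4 clusters sit preferentially near the GAL locus: about 50% of GAL loci have one within 400 nm at a given moment, around 2.5 times the frequency at a non-target gene. The fifth at RNR2 is compatible with chance proximity in a small nucleus. I would show both full distance distributions and describe this as enrichment at a target locus, leaving open how the clusters are held there and whether they drive transcription.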